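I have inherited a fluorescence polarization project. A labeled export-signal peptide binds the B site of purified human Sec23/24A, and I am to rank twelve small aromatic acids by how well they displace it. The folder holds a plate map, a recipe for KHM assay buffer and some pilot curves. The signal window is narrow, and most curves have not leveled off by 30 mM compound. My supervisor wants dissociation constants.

Before ordering more protein, I should ask what else in the well can occupy this pocket. KHM brings about 110 mM acetate. The B-site arginines bind carboxylates, including acetate, so the buffer may be competing with both my tracer and my compounds. That could explain the narrow window and the unfinished curves.

For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate). I have no established affinity for acetate, so I cannot correct the old curves on paper. More replicates would only measure the same bias more precisely.

I will switch to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. The protein gets dialyzed into chloride, and the tracer and compound stocks must be free of acetate too. I will use neutralized sodium salts and balance each dilution with NaCl. Then I will remeasure tracer affinity before fitting any displacement curves, with a B-site mutant to show the background.

One extra plate will compare chloride and acetate at equal ionic strength, with and without compound, to show whether the interference is substantial.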